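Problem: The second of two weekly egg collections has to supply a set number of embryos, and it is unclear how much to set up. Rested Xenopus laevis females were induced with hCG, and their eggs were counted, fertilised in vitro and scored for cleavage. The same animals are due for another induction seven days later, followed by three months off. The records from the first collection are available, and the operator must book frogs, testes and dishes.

Likely constraint: Fertilisability is more likely to limit you than egg supply. Oocytes take weeks to grow, so it seems natural to predict a small clutch of normal quality. However, the ovary contains oocytes at all stages, and a rested female lays about as many eggs the second time. A smaller share of them may cleave.

Remedy:

1. Look up each female's first egg count, N, and her cleavage proportion, p, ideally scored on about 200 eggs.
2. Forecast N eggs from her again, with 0.65 × p cleaving. This is the adjustment that matters most.
3. For E embryos, inseminate E / (0.65 × p) eggs. Equalling the first collection takes about half as many eggs and dishes again.
4. If you previously had spare eggs, use them. If you inseminated everything, keep the same number of dishes per female and book more females.
5. Spread the work over several animals without pooling clutches. Both clutch size and cleavage vary widely, and complete failures happen.
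6. Check cleavage as soon as it is visible, and inseminate further eggs if the count is low.

Confirming the cause: The unchanged yield is better established than the reduced cleavage, and the true loss may be nearer a fifth than a third. Fertilise eggs from rested females on the same day with the same sperm. If these also do badly, suspect the sperm or the conditions. After several cycles, replace 0.65 with your mean second-session cleavage divided by your mean first-session cleavage.

Limits: The factor comes from eggs laid into saline, so it is an extrapolation for squeezed eggs with high fertilisation rates. The guidance rests on young, well-fed adults from one colony given 500 units per induction. It does not extend to continuous weekly induction, lifelong use or other species. Obtain ethical approval, since a second ovulation temporarily raises stress hormone levels further than the first.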